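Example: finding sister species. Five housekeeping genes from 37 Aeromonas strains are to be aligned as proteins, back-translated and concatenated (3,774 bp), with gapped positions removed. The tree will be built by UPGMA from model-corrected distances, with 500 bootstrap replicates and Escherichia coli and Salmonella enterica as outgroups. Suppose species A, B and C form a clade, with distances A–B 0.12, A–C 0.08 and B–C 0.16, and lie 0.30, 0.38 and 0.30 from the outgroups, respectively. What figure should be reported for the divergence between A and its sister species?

The telling detail is that B lies 0.38 from the outgroups, while A and C lie only 0.30 away. All three have had the same time to diverge from the outgroups, so B has evolved faster. UPGMA assumes equal rates and joins the closest pair first, which means it will pair A with C at 0.08.

Unequal rates need not spoil a tree, but B's excess of 0.08 is as large as the smallest distance within the clade. We can check its effect with the four-point condition, which does not require a clock. Calling the outgroup O, we add the distances for each possible pairing, and the smallest sum identifies the split.

Pairing A with B gives AB + CO = 0.12 + 0.30 = 0.42.

Pairing A with C gives AC + BO = 0.08 + 0.38 = 0.46.

Pairing B with C gives BC + AO = 0.16 + 0.30 = 0.46.

The two larger sums are equal, as expected for distances that fit a tree, and the smallest makes A and B sisters. Their branches from their common ancestor are 0.02 and 0.10, respectively. An internal branch of 0.02 leads back to the node shared with C, whose own branch is 0.04. A and C look most alike simply because both have changed slowly.

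Bootstrapping would not expose the mistake. Each replicate would apply the same faulty assumption to data with the same rate imbalance, so the wrong pairing could receive strong support. The tree should be rebuilt by neighbour joining or maximum likelihood, rooted with the outgroups, and bootstrapped using that method.

The figure to report is 0.12 substitutions per site, between A and its sister species B.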